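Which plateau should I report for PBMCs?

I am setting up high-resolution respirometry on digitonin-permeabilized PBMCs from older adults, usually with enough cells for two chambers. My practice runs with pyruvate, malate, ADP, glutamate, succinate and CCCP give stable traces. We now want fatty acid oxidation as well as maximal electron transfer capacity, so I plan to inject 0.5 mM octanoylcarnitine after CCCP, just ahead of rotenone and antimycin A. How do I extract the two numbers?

The natural first move is to pile in every fuel and report the last uncoupled plateau. However, 0.5 mM octanoylcarnitine can push PBMC flux down under exactly your conditions, so you could underreport capacity. Splitting the measurements is the change that matters most.

1. Reserve chamber A for capacity (E), using your existing sequence with no octanoylcarnitine. Retitrate CCCP whenever you add a substrate after uncoupling, because the optimum can move.

2. Use chamber B for fatty acid oxidation while it is still coupled. Get a baseline with ADP and 0.1 mM malate, add octanoylcarnitine, then add cytochrome c. Subtract the baseline from the resulting flux. Adding it this early appears to leave subsequent ADP-stimulated respiration on pyruvate and malate about the same. You can continue with the other fuels and CCCP, but compare with A on otherwise matching substrates before calling that rate maximal.

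3. If a donor yields only one chamber, pick your priority. For E, take the reading before octanoylcarnitine goes in. Injecting it afterward won't give you fatty acid oxidation capacity. Getting both requires a few paired runs to validate early addition.

4. Pilot the late injection, since the effect is known only from representative traces, with no settled size, dose dependence or mechanism. The fractional loss is 1 − [(after − R)/(before − R)], where R is antimycin-resistant flux. Read close to the injection and run a vehicle control for drift. Don't diagnose a fat oxidation defect from a dip.

5. Before antimycin, get both chambers uncoupled with succinate, glycerophosphate and rotenone. A mismatch may mean one needs more CCCP. A match tells you nothing about NADH pathway inhibition, because rotenone shuts that pathway off. Finally, compare E with the ADP-stimulated rate P on the same fuels. Expect (E − P)/E near 0.1, with plenty of scatter. If E falls well short of P, look for inhibition, drift or a wrong CCCP dose.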